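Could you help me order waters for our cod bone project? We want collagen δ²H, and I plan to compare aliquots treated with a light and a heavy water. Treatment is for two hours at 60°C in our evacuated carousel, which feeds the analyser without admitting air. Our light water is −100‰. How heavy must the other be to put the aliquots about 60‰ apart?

Order water near +950‰. With your online setup, expect only about 6% of collagen hydrogen to exchange (roughly 5–10%), so a 1050‰ gap should separate aliquots by 60–65‰.

The often quoted 17–25% suggests that a 300‰ gap would do, but that would give you only about 18‰. Those mostly offline figures may be inflated by re-adsorbed moisture, and they overshoot even when halved.

Experience varies between labs, so run a few pairs first. For every sample, calculate the fraction as aliquot difference / (α × water difference), stating your fractionation factor α.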